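"The carrier doesn't work," you might say, when membrane vesicles loaded with fluorescent cargo deliver no glow to cells. But with a small preparation, the spin used to remove free cargo can wipe out the signal, probably because the vesicles themselves are poorly recovered.

You might likewise call a tissue poor in ceramides after washing the fat from its extract with hexane. Yet some ceramide leaves in the hexane, while phospholipids stay. Both times, the handling has decided what you get to see.

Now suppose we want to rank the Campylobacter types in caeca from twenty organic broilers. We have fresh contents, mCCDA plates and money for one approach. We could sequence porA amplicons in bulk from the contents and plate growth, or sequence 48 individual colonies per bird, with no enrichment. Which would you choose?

Ask which route leaves material behind, because uneven recovery changes a ranking. Picking does. Your colonies are the pellet or the washed extract, and the remaining growth is what you poured away. You would see too few types, and might put the wrong one first.

We don't know exactly why, but picks often miss a co-dominant type on that very plate. Dozens can match and still represent only a fifth of direct reads. So sequence in bulk. Bead-beat a frozen portion of the contents, sweep the entire plate, amplify porA from each in triplicate, and sequence deeply. Rank types by the direct reads, allowing for possible PCR bias, and use the sweep to see which ones grow.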